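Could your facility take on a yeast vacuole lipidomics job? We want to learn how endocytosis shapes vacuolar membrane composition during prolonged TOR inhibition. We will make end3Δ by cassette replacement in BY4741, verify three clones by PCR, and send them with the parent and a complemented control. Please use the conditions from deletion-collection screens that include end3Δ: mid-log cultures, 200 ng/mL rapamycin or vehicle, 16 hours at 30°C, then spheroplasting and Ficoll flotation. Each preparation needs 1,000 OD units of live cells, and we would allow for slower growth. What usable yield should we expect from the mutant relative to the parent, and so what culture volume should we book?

A thousand OD units is one liter at OD 1, but only if the cells are alive, and I cannot get that fraction from a growth rate. Rapamycin mainly arrests wild-type yeast. A mutant with defective endocytosis may be unable to remodel its membrane and nutrient transporters during that arrest, and could die over 16 hours while still contributing turbidity. Allowing for slower growth would not cover that.

The screens seem reassuring, but they used the collection's end3Δ, and yours will be newly made. Collection strains have been propagated repeatedly, and sick deletions can acquire suppressors or extra chromosomes. The same genotype label therefore does not guarantee the same tolerance, and fresh clones could fare considerably worse. A screen's growth readout also need not establish survival. PCR will confirm the replacement and complementation will help attribute a phenotype to END3, but neither predicts yield. Three clones will help expose an odd isolate, though all three could share the same sensitivity.

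Nor is a live cell from each strain necessarily equivalent starting material. Prolonged TOR inhibition tends to make walls harder to digest, and end3Δ has wall abnormalities of its own. Vacuoles might be released or float with different efficiency. Temperature worries me less, since end3Δ generally grows at 30°C, and the vehicle cultures will show any baseline defect.

I therefore cannot give a defensible yield ratio yet. It could be moderately reduced or close to zero, and scaling up a mostly dead culture would risk measuring lipids from damaged cells.

Before booking production volumes, I would run one small pilot with your three fresh clones, the parent and the complemented strain under the exact drug and vehicle conditions, measuring OD, viability by dye exclusion and spheroplast conversion at 8 and 16 hours. If the mutants remain largely viable and convert well, we book 1,000 divided by the live, convertible OD units per liter, plus about 30%. If they fail at 16 hours, we use eight for every strain, provided they pass there, and otherwise redesign the treatment before taking the job.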